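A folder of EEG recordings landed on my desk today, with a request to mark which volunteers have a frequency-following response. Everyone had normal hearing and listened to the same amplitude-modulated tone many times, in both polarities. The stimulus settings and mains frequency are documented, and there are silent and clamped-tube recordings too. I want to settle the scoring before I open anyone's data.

The natural first move is to look for a peak at the carrier and stop. But modulation also puts energy one modulation frequency above and below it. Although these sidebands are weaker in the sound, an occasional healthy listener responds detectably only there. I would be marking real responders as negative.

So my targets will be the carrier and both sidebands, minus any that land on mains harmonics. I'll subtract the polarity averages to preserve them, then take an unpadded spectrum over whole cycles of every target. Each target's power gets divided by the mean of M nearby bins containing neither hum nor other responses. With K targets, one ratio significant at 0.05/K against F(2, 2M) is enough, and everyone gets that same rule.

I expect only a few extra detections, and the evidence on how many is slim. Scoring equally many silent epochs will show my false-positive rate. The clamped recordings matter because leakage contains sidebands too. I'll record the passing frequencies, and where there are none, I'll review noise and trial counts before entering "not detected."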